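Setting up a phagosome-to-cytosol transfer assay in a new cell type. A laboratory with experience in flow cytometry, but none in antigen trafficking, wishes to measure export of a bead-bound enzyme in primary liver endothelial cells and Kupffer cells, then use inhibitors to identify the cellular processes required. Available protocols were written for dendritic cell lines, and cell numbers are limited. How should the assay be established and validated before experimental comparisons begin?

I'd use beta-lactamase beads with CCF4-AM, establishing the assay in a dendritic line first. Then optimise each primary population in 96-well plates, starting with 30,000 cells, one to four hours of uptake and 1 µM dye for an hour at room temperature, with probenecid to limit efflux.

Check uptake first, because sinusoidal endothelial cells favour particles around 200 nm or smaller. Use far-red beads to compare live cells with equal loads, and stain external beads with antibody.

Include unstained cells for autofluorescence, enzyme-free beads for gating, a 4 °C control and bead supernatant to detect shed enzyme. Electroporated enzyme provides a positive control.

Begin comparisons once responses are dose dependent, unsaturated and reproducible across three isolations. Add inhibitors after uptake, checking that they spare viability, dye loading and enzyme activity. Bafilomycin may leave residual acidification in some cells, so check yours with pHrodo beads and compare ammonium chloride before calling export pH independent.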